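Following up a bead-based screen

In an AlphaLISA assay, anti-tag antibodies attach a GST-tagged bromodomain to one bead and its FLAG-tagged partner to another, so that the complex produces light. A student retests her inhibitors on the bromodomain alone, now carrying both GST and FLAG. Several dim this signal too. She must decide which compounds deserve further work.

She should keep them for now. Her control still contains the bromodomain, so a real ligand might dim it, perhaps by changing how the tagged molecules associate, although that mechanism is unproven.

The deciding experiment is a dose response against GST-FLAG alone, matching the first control's protein concentration, beads and buffer. Compounds that inhibit it at about their screening potency are rejected. Those that leave it flat are tested for binding to GST-free bromodomain by surface plasmon resonance or thermophoresis. They remain only candidates, since aggregation or denaturation could produce the same pattern.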